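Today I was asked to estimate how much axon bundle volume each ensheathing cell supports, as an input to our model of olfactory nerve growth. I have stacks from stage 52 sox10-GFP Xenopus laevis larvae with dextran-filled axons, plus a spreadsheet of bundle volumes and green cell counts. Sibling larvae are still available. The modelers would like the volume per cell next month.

These counts come from whichever cells express the transgene, and here that generally means a few round, unidentified surface cells, with or without anti-GFP. Dividing by them would enormously inflate the volume per cell.

My denominator should be the fusiform, vimentin-positive cells, probably around 300 per nerve. I will label siblings' axons, stain slices for vimentin (1:250, two nights, 4°C), and count nuclei of the putative glia wrapping bundles at every depth. Volumes must come from those same nerves. Since labs report mixed findings, I will check GFP against vimentin before sending anything.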